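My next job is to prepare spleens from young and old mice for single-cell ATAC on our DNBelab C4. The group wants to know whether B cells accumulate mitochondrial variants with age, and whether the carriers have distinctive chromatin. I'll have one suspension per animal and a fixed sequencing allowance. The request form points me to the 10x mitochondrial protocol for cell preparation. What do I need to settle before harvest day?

A rushed result could score cells as free of variants when they simply had too few mitochondrial fragments. Copying the 10x formaldehyde step invites that mistake, since it gives low mitochondrial yields on C4 in some cell lines. Cold methanol works on mouse spleen, where I can expect about half the fragments to be mitochondrial.

Whether it beats formaldehyde in primary cells is still open, so I'll split spare splenocytes mixed with human cells between the fixatives, matching lysis and shallow depth. I want more unique mitochondrial fragments per cell, adequate nuclear fragments and transcription start site enrichment, and cross-species mitochondrial DNA within about 1%.

For the methanol tube, I'll use 1 mL, absolute and precooled, for 10 minutes on ice. I'll spin at 300 × g for 5 minutes at 4°C, wash with cold PBS, and allow 10 minutes on ice in 0.1% NP-40 buffer before washing and library preparation. My reference needs its nuclear mitochondrial copies masked.

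If that passes, or harvest day comes first, the spleens go into methanol.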